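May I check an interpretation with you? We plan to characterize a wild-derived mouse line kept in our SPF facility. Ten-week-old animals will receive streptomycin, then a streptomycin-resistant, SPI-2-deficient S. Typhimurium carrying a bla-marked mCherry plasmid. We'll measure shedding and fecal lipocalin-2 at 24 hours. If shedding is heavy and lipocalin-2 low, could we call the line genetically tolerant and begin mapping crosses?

You would be attributing a quiet infection to host genes, although it takes place among whatever microbes survive your pretreatment. Those survivors can affect how much inflammation a given burden produces, so a property of the preparation can look like a property of the animal.

Ordinary C57BL/6 mice can show the very pattern you describe. After streptomycin, they carry large numbers of an SPI-2 mutant with hardly any day-one colitis, despite its intact SPI-1. After ampicillin, their lipocalin-2 is about a hundredfold higher. This depends on the microbiota, through a trigger that hasn't been identified. Whether your line behaves similarly is an open question, but if it does, you might spend generations of breeding on tolerance that vanishes with a change of antibiotic.

Before crossing anything, split littermates between the two drugs. Verify that your bla-marked strain is ampicillin-resistant, and give the new group 20 mg ampicillin sodium salt in 50 µL sterile water by gavage, 24 hours before infection. Include identically treated C57BL/6 mice as positive controls, and add cecal histology. If your line becomes inflamed after ampicillin, it isn't generally tolerant. If it stays quiet while the controls respond, pursue the genetics using littermates from the crosses, all pretreated with ampicillin.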